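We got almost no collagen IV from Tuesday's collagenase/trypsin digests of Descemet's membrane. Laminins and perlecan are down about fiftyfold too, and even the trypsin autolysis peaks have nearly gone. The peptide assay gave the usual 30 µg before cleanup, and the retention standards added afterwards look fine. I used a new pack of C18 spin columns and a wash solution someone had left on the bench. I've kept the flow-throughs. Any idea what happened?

You almost certainly lost the peptides during cleanup, since even the trypsin peaks disappeared while standards added afterwards look fine.

1. The borrowed wash is likeliest. If it contained much acetonitrile, it eluted your peptides. Replace it with fresh 0.1% TFA.
2. The peptides may never have bound. Wet columns with acetonitrile, equilibrate with 0.1% TFA and load below pH 3.
3. Elution may have failed, or the pack may be faulty. Keep the used columns and elute again with 60% acetonitrile.

Assay the loading flow-through and washes separately, if you can. Peptide in the washes points to the first cause, in the flow-through to the second, and in neither to the third. Your sample is probably recoverable: dry the positive fractions, redissolve in 0.1% TFA and desalt again, testing the columns on a BSA digest first.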